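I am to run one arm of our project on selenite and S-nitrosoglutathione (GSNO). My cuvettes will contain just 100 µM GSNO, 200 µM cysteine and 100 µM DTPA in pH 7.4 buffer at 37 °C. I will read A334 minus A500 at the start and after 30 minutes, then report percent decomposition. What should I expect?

Trace copper is the obvious worry, but the DTPA will chelate it.

More to the point, I am crediting one compound with a late optical reading from a reacting mixture. Anything else that comes to register at that wavelength will be counted too. Some flavonols make fluorescent parasites seem to survive treatment, probably because compound held in the host cells glows in the same channel.

For that to trouble me, something must supply the extra signal. Thiol with about 10 µM selenite or more can do so, forming absorbing products that survive the A500 correction and make a finished reaction look half done. Extent then has to come from the time-course minimum and spectra. My cuvettes contain no selenium, however, so those products cannot form. I will take the two readings as planned, and I expect only minor loss.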